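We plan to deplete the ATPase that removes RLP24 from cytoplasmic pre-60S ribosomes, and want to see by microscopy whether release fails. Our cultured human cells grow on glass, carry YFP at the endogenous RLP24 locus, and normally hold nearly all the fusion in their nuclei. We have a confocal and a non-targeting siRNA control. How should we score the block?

Overexpression is the customary objection to a fusion, but yours is made from its own locus.

More relevant is that a pixel adds together protein in different states, free and ribosome-bound. A large unresponsive share can bury a change in the rest. In yeast two-hybrid binding tests, pooling many silent colonies with a few responders makes a real interaction look marginal.

To bury your signal, there would have to be plenty of cytosolic fluorescence beforehand. The Arabidopsis equivalent, RPL24C-YFP, has that, and even dims there during a block, for unknown reasons, so plant workers need the normally nucleolar YFP-NOG1-1. Your fusion starts in the nucleus, and stranded protein will show against a dark cytosol.

Use the tagged substrate. Image depleted and control cells with identical settings, subtract background, and score the block as a rise in mean cytosolic intensity.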